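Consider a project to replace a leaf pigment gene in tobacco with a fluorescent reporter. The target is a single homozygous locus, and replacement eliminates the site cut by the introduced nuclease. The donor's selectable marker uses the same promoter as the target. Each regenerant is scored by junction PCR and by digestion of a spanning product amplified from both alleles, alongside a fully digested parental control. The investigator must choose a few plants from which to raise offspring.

Junction bands arise both from targeting and from recombined donor integrated elsewhere, while half digestion can reflect changes absent from the germline. An apparently ideal heterozygote therefore often transmits no replacement. Advance fully resistant plants with any junction first, because losing both sites probably indicates strong, early cleavage. Include oversized junctions, which can result from targeting with end joining on one side, and use half-cut plants as reserves. This rule rests on little evidence, and mutation alone can confer resistance, so verify each candidate in about twelve selfed offspring.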